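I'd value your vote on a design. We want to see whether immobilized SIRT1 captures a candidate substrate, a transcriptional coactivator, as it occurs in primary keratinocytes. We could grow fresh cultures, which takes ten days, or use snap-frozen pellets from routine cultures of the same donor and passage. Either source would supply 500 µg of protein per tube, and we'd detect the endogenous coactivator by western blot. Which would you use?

What separates these options for me is whether you can still influence the chemical state of the prey. When the bait is an enzyme, that matters, because affinity often drops once its work is done, and cells do that work continuously.

Your pellets are fixed at whatever acylation the keratinocytes' sirtuins had left on the day of freezing. If that was very little, the coactivator could be plentiful on the blot yet nearly absent from the beads, and you'd abandon a good candidate. Thawing into inhibitors would protect only the remainder. I can't promise that your protein behaves this way, as the supporting evidence is slight and the explanation only probable, but the pellets give you no way to build the modification up.

Grow fresh cells, and spend their last day blocking deacylation. Begin with 10 mM nicotinamide for 24 hours, with sister dishes on vehicle. Nicotinamide can affect keratinocyte differentiation, so watch morphology as well as survival and coactivator levels, and check in a spare dish that the coactivator's acylation increases. Adjust the exposure if needed. Offer both lysates to SIRT1 and tag-only resin with no NAD⁺ supplement, and judge the treated and untreated cultures by how much of their respective inputs the bait retains.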